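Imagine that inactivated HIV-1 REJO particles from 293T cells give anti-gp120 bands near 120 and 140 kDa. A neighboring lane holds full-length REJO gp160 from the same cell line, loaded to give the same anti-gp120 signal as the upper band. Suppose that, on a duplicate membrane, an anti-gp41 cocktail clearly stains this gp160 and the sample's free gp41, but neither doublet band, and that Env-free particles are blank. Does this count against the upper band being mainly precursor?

The answer follows from what produces a band.

1. Cleavage splits gp160 into gp120 and gp41, which separate on a denaturing gel. Anti-gp120 can detect both gp120 and gp160, whereas a specific anti-gp41 signal in the doublet requires the gp41 portion to be present.

2. Within the linear range, signal is roughly the amount of protein multiplied by the probe's response to it. A blank can therefore reflect either little protein or a poor response.

3. Free gp41 does not measure the response to gp160. This is where trouble ordinarily arises with REJO from 293T cells: a seven-monoclonal cocktail stains free gp41 strongly and misses the doublet, while 2F5 weakly stains the upper band. Without a gp160 standard, one would run a parallel 2F5 blot at 2 µg/ml and treat that band as probably containing precursor.

4. Here the neighboring lane measures the response directly. It holds gp160 of the same strain and cell origin, and the cocktail stains it clearly on the same membrane as the sample. Call that signal S.

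5. The standard and the upper band have equal anti-gp120 signals, so they contain roughly equal amounts of Env. The standard is not visible merely because it was overloaded.

6. If a fraction f of the upper band were such gp160, its cocktail signal should be about f × S. A band made mainly of precursor would give more than about half of the standard's clear signal.

7. The upper band gives no detectable signal, so f lies below roughly the detection limit divided by S. This allows a trace of precursor, but the question concerns the bulk of the band.

The usual reading therefore holds, and no further antibody is needed to answer this question. Report the negative cocktail result as evidence against the upper band being mainly gp160, and show the matched standard beside it.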